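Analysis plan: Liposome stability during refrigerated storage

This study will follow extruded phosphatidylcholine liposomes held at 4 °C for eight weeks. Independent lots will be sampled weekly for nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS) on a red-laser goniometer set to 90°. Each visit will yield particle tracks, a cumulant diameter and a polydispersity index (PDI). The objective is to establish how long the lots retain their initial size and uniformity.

Weighting. All NTA endpoints will remain number-weighted. Thin-shell intensity conversion will not be used to support stability claims, because it scarcely improves agreement between means and typically yields a relative variance about 40% lower than PDI. A lot that had broadened in storage could therefore still appear to meet the customary 0.1 cutoff.

Estimation. Distributions will be recovered by iterative maximum likelihood from a uniform starting guess. Iteration will end when chi-squared between measured and modelled mean squared displacement histograms changes by less than 1%.

Endpoints. Counts at each diameter dᵢ will be divided by their total to give pᵢ. The mean, m = Σpᵢdᵢ, will be plotted over time with the cumulant diameter. Relative variance, RV = Σpᵢ(dᵢ − m)²/m², will be plotted with PDI, and these two will jointly determine uniformity.

Quality control. Bead checks and inspection for aggregates will follow if RV and PDI differ by more than about 0.08, or if m falls over 20% below the DLS diameter (40% when PDI nears 0.3). These tolerances rest on limited evidence and will be checked against baseline replicates on our equipment.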